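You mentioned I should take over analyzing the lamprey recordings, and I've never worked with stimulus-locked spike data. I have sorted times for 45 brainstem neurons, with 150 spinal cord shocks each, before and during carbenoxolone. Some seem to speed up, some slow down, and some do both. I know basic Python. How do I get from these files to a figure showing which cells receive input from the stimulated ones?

Start with a raster and a peristimulus time histogram (PSTH) for each cell. Subtract each shock time from the spike times and keep roughly 500 ms on either side, if shock spacing allows. Plot trials in order with Matplotlib's eventplot. For the PSTH, use NumPy's histogram with 5 ms bins, dividing by trial count and bin width in seconds to get firing rate. Overlay the two conditions and mask the shock artifact, which can mimic inhibition.

Next, identify cells you stimulated directly, since many brainstem neurons send axons down the cord and the shock can fire them backward (antidromically). Nearly constant latency is a clue, but slow axons can jitter. The better test is collision: an antidromic spike disappears whenever a spontaneous spike precedes the shock by less than the conduction time. Label these cells separately, and mark those with too few testable trials as unresolved.

To measure responses, use separate early and late windows so that increases and decreases don't cancel. Try 5 to 50 and 50 to 300 ms, fixing your choice before testing. Compare each trial's rate with its own baseline using a paired permutation test, then apply Benjamini-Hochberg correction across cells and windows. SciPy has both. Test the drug effect directly by comparing baseline-subtracted responses between conditions, since losing significance doesn't demonstrate a change. Do this for each window, because a cell's speeding and slowing can have different causes.

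For the figure, show three example rasters with PSTHs, then before and during heatmaps with one baseline-subtracted row per cell. Use the same row order and zero-centered color scale, with antidromic cells grouped separately. Finish with a paired plot of response sizes, colored by animal.

Responsive cells that aren't antidromic are your candidates for receiving input, though it may be indirect. A reduction in carbenoxolone suggests gap junction involvement, but check baseline firing because the drug also affects excitability. If an increase survives the drug, leave its mechanism open, since these recordings can't distinguish chemical input, incomplete block and an effect of the shock on the cell's own excitability. Get one cell working first, then run the analysis on fake shock times from quiet periods, where almost nothing should be significant.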